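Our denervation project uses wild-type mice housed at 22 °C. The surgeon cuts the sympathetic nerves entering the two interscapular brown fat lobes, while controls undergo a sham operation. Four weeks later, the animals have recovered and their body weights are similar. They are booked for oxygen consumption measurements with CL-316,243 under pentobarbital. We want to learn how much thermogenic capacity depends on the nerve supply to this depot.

Pentobarbital can exaggerate a deficit when sympathetic function is lost throughout the body, probably because the heart and lungs cannot compensate for it. This operation cuts only local nerves and leaves cardiopulmonary control intact, so run the assay as booked.

1. Weigh each mouse and give the approved pentobarbital dose, because anesthesia removes noise from movement and handling.
2. Place it in the chamber at 33 °C and monitor its breathing. Warmth limits cooling during the recording.
3. Record a stable baseline so that each animal has its own reference.
4. Inject CL at 1 mg/kg subcutaneously and follow the response to its plateau. The drug acts directly on adipocyte β3 receptors, so the severed nerves are not needed.
5. Subtract baseline and compare groups with body mass as a covariate, since size affects oxygen use.
6. Measure depot mass and UCP1, because other depots also contribute to the signal.

Read a smaller response as reduced thermogenic capacity. At 22 °C, sham animals keep this depot recruited through its nerves, so a real difference is expected.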